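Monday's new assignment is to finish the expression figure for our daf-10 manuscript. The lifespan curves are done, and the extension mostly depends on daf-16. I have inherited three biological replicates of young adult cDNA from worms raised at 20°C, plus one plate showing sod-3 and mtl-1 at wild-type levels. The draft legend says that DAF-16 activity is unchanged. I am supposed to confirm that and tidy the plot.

I cannot support that legend yet. Those reporters come from daf-2 work, and flat values are expected in daf-10 young adults. Repeating the plate would not help, because most of the DAF-16-like signature here consists of repressed genes falling about two- to fivefold.

I will spend the cDNA on dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5, adding sodh-1 as a less certain induced candidate. With three reference genes, I will calculate −ΔΔCt and plot one mean per direction. If the repressed set falls together, I can write "consistent with activation."

I am tempted to drop the genes that also answer to bacteria or DAF-12, but that would discard my best markers. Instead I will keep the food identical and measure the daf-10 effect in wild-type, daf-16 null and daf-12 null backgrounds, comparing each double with its single null. I will write "DAF-16-dependent" only where the effect shrinks without daf-16 and a two-way ANOVA on ΔCt gives a significant interaction.

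These markers rest mostly on one allele, so if ours leaves them flat, I will request RNA-seq.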